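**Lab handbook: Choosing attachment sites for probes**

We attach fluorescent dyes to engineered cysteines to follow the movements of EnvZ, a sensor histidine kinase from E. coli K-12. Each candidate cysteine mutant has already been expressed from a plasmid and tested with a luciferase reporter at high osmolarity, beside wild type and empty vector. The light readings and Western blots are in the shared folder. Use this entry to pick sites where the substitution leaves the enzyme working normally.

Picking sites straight from the light readings could commit you to months of spectroscopy on a crippled enzyme. Leftover activity can drive full reporter output, and neither blots nor additional wells will expose the loss.

1. Treat mutants with normal luminescence as a shortlist, because their catalytic rates are still unknown.
2. Purify them with wild type, which sets the scale, and an alanine mutant of the phosphoaccepting histidine, which shows background.
3. Find the linear period of wild-type labeling with [γ-32P]ATP, since later samples let slow variants catch up.
4. Label equal amounts of each protein over that period, at least three times, to estimate uncertainty. Quantify SDS-PAGE bands by autoradiography and Coomassie staining so that you can correct for loading.
5. Fit background-subtracted label per protein against time. Divide each slope by the wild-type slope to get relative activity.
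6. Accept sites whose whole confidence interval clears a cutoff set outside the scatter of wild-type preparations. One half is an arbitrary starting value.
7. Repeat the assay after attaching the dye, because it may also impair the kinase.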